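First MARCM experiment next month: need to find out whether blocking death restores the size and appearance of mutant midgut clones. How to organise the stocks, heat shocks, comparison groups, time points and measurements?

I would compare four genotypes in parallel: control clones, mutant clones, control clones expressing p35 and mutant clones expressing p35.

1. Start the stocks now, as combining them may take over a month. You need a tester carrying hs-FLP, tub-GAL4, UAS-GFP and the matching FRT with tub-GAL80. Use the parental FRT chromosome as your control, and ideally put UAS-p35 on another chromosome.

2. Raise crosses at 25°C, or 18°C if background clones are common. Collect mated females aged three to five days.

3. Heat shock for 45 minutes in a 37°C water bath, using empty vials with the plugs pushed below the waterline. Pilot 30 to 60 minutes, aiming for well-separated clones, and keep unshocked siblings to measure background.

4. Keep flies at 25°C, flip every two days, and dissect at 4, 7 and 14 days. The first point shows whether clones form equally, while later ones reveal poor growth or loss. Aim for 10 to 15 guts per genotype and time, and repeat with independent crosses.

5. Stain for GFP, DNA and Armadillo for outlines, using Delta, Prospero and Pdm1 in additional guts for cell identity. Image the same posterior region at fixed settings.

6. Score clones per gut, cells per clone, cell area, nuclear size and circularity blind, treating each gut as a replicate. Compare shape between cells of similar size and type, as larger stem cells tend to be more convoluted.

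7. Confirm that p35 reduces death using TUNEL, since cleaved caspase staining can persist in protected cells.

Rescue means that p35 narrows the gap between mutant and control, so test the interaction between genotype and p35. If clones persist but stay small or misshapen, death explains their loss but probably not their other defects. Because p35 can create undead cells that stimulate their neighbours, confirm with UAS-DIAP1 if you see extra proliferation around clones. In that case, include DIAP1-only clones, since DIAP1 itself can enlarge gut stem cells.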